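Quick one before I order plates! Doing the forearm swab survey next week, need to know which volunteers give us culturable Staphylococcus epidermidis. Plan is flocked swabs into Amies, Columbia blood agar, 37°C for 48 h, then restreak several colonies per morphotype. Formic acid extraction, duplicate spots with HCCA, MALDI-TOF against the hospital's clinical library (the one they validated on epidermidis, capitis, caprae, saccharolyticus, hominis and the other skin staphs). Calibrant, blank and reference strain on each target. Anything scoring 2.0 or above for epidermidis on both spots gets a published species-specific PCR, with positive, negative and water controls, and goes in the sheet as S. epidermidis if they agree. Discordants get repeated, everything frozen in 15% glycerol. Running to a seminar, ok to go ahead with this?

A Staphylococcus epidermidis cell on a forearm is already coping with dryness, salt and scarce food, so I doubt that a flocked swab and an ordinary wait in Amies will trouble it much. Some cells may stay on the skin, and numbers may drift in transport, but you are asking who yields a culturable isolate. A negative swab need not prove that the volunteer never carries it.

On Columbia blood agar at 37°C, that cell has what it needs to recover, and 48 hours allows slower colonies to appear. Its neighbours grow too, although forearm flora is usually sparse enough that overgrowth is unlikely. My more serious thought is that several skin staphylococci form similar pale colonies, so epidermidis could hide among them. Picking several per morphotype reasonably limits that risk, and restreaking separates mixtures before identification.

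By extraction, the organism has adapted to the plate and no longer behaves as it did on skin. That does not matter here, because its species is unchanged and the abundant proteins read by MALDI-TOF remain characteristic. Formic acid extraction helps release them through the tough wall. Could a close relative take its name? Capitis, caprae and saccharolyticus would concern me with a poorly populated library (though results differ between labs on whether relatives then pass the species threshold), but this one was validated on those species, and saccharolyticus generally grows poorly in air anyway.

Duplicate spots could share a systematic misidentification, but the species-specific PCR tests a different property, with controls for failed amplification and contamination. Discordant results are repeated rather than forced into a category. The calibrant and reference strain cover a bad target run, and staphylococci generally survive freezing well in 15% glycerol, so doubtful isolates remain available.

I am confident that the risk of wrongly naming an isolate is low, and the remaining chance of missing a rare colony is acceptable for this question. Order the plates and go ahead as planned.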